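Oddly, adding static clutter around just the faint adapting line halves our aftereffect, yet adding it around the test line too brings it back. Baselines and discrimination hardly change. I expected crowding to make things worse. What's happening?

My best bet is that the aftereffect depends partly on how well the adapting and test backgrounds match, even though they are irrelevant to the task. Clutter around the adaptor alone creates a mismatch, and adding it to the test removes that. Crowding mainly impairs identification, and considerable adaptation can survive it, so the two sets of clutter needn't have cumulative costs. Your unchanged discrimination also suggests the test is barely crowded.

I would consider these explanations, in this order:

1. Adaptation is specific to context. A line within texture may drive a somewhat different population from an isolated line, so transfer is only partial, although the mechanism is unsettled. If so, matching the surrounds should give the largest effect. Backgrounds matter most for faint lines like yours, so expect the mismatch cost to shrink or vanish with both lines near a Weber contrast of 1.

2. The change of display disrupts the effect. If the clutter vanishes as the test appears, its offset or afterimage could interfere, whereas clutter that stays on produces no such event. Try a 300 to 500 ms blank in every condition, and reverse the clutter's contrast polarity periodically to limit afterimages.

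3. Two contrast effects cancel. Clutter may suppress the faint adaptor, reducing adaptation, but also weaken the test, and weaker tests generally show larger aftereffects. Stable discrimination doesn't exclude this, because orientation thresholds change little once contrast is well above threshold. Matching the lines for apparent contrast should remove the pattern.

The quickest way to separate them is to add the missing condition, with a clean adaptor and a cluttered test. The first two accounts predict a smaller aftereffect than with both clean, while the third predicts one at least as large. If it is smaller, the blank helps distinguish the first two.

Run all four combinations in the same observers, with both adaptor tilts, and test the interaction on the PSE shifts, each measured from an unadapted baseline on the same test background. Use fresh, orientation-balanced clutter on each trial so that it cannot build up a tilt aftereffect of its own, keeping its statistics the same for adaptor and test. If the result is still ambiguous, adapt to the clutter alone to measure its contribution directly.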